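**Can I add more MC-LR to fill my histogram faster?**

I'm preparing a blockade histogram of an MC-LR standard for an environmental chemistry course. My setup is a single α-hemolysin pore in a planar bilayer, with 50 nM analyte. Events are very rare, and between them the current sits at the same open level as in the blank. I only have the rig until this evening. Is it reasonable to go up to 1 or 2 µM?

**Best answer:** Yes, go ahead. Adding more backfires with wild-type aerolysin in 4 M KCl, which captures microcystins so efficiently and holds them so long that MC-LR is run near 50 nM. There, scarce events can reflect two-level blockades that won't clear, and dilution helps.

You have α-hemolysin, for which micromolar loading is normal, and your pore is sitting open. It just needs more arrivals. Raise the concentration to 1 µM, confirm that events still return to baseline, and move to 2 µM if necessary. Then collect your histogram as usual.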